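Bulk fluorescence is meant to show how much dye has been coupled to virus-like particles. However, membrane vesicles purify alongside them and can take nearly all the dye, so a bright preparation may contain barely labelled particles. A signal with two possible sources exaggerates whichever one gets sole credit.

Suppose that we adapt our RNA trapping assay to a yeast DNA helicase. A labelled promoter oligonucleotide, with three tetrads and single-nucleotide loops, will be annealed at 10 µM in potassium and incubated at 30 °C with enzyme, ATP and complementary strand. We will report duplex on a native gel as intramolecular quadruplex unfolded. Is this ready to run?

Duplex is being credited to one precursor, although anything else that yields it will add to the count. The intramolecular fold corresponds to the particles, and any quadruplex assembled from several strands corresponds to the vesicles. We could therefore claim unfolding of a structure that the enzyme never opens.

With RNA, the intermolecular form can supply all the duplex while the intramolecular form stays folded. For this DNA that is only a suspicion, so check it:

1. Assign bands using folded DNA alone, a duplex marker and a lithium annealing, which should weaken the intermolecular band.
2. Express every species as a fraction of its whole lane, including time zero.
3. Calculate unfolding from the intramolecular fraction, m, as 1 − m(t)/m(0).
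4. Credit the helicase only if m falls further than with trap alone across replicates.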